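Dear student,

To test whether someone hears the direction of a pitch change, researchers play a gliding tone and ask, "Up or down?" Listeners, however, answer partly by how high it sounds overall, so a high-pitched fall gets called a rise. A better test has them pick the odd one out among glides spanning identical pitches.

An unwanted influence on a score stops favouring either side once both sides have equal amounts of it. That brings me to your project.

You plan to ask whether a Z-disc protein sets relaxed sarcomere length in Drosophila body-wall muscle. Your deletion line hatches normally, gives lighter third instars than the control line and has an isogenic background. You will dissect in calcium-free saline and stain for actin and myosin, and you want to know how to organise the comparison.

Your two sets of animals span different ranges of size, much as tones can span different pitches, and your measurement may respond to that. Sarcomeres can lengthen as a third instar grows. The lighter mutants could therefore seem to have a shortening defect even if your protein has no say in sarcomere length. Experience differs between labs, so look for the slope against fibre length in a pilot of each line.

Unlike tones, larvae can't be built to order, so dissect extras and select. Avoid anything carrying Tubby, which shortens sarcomeres, and film crawling beforehand, as reduced contraction can lengthen them. Pin consistently and measure VL3 from attachment to attachment. Commit in advance to a window that both lines occupy, say 400–500 µm, then average the eligible fibres in each larva and compare those averages.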